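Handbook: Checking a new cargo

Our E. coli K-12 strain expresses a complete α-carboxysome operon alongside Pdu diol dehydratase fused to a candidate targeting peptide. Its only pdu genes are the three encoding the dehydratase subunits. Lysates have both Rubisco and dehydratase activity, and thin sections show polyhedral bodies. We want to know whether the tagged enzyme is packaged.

Use the ordinary carboxysome purification. Cells that build both carboxysomes and Pdu compartments need a divided culture and two protocols, since either protocol can miss the other's particles. This strain has no Pdu shell genes, so there is no Pdu particle population to lose.

1. Wash the cells in TEMB and sonicate in TEMB with 10% CelLytic B and protease inhibitors to release the particles.
2. Remove debris at 12,000 × g for 10 minutes, then collect particles at 47,000 × g for about 30 minutes.
3. Resuspend in TEMB and spin through 10–50% sucrose at 105,000 × g for 30 minutes to separate them from soluble protein.
4. Assay both enzymes and blot for shell protein across the gradient, because packaged cargo should travel with the shells.
5. Inspect the peak by electron microscopy and run untagged and shell-free controls, since sticking or aggregation can mimic packaging.

If intact carboxysomes are recovered while the dehydratase stays in the soluble fractions, take the usual reading that the tag gave no detectable packaging.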